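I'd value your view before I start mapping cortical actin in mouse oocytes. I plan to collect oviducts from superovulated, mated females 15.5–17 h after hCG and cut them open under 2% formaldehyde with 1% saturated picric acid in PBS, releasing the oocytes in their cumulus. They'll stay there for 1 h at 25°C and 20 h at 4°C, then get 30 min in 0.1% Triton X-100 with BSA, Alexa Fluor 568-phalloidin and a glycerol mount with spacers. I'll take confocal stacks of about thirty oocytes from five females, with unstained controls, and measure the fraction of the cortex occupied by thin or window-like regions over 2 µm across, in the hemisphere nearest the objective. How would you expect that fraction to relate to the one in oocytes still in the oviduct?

Let's ask where a window could appear or vanish between oviduct and image. First, actin could remodel during collection. But we open the oviduct under fixative, with no hyaluronidase or culture interval, and formaldehyde crosses a few hundred micrometres of loose cumulus in roughly a minute or so. Crosslinking takes longer, so fine filaments may shift, but wholesale changes in regions over 2 µm are unlikely.

Could picric acid spoil phalloidin binding? At 1% of saturation we have only about 0.5 mM, which PBS readily buffers. We effectively have a neutral formaldehyde fixation, completed well before the mild Triton step.

Could the optics invent gaps? The zona separates cumulus actin from the cortex by several micrometres, the spacers prevent crushing, and the near hemisphere limits depth losses. Overlying cumulus may dim the signal, but mostly broadly, so we judge thinning against neighbouring cortex, taking most care near the equator, where axial blur matters most for window size.

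We should therefore expect the measured fraction to approximate that in the same cortex inside the oviduct. Since the females were mated, some eggs will already be fertilised, as they were in vivo, so we record fertilisation status and the orientation of the actin cap with each stack.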